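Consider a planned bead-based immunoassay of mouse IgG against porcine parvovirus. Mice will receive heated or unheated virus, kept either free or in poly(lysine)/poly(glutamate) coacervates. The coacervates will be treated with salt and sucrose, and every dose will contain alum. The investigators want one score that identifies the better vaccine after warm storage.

The customary score divides each formulation's heated response by its unheated response, which cancels any penalty present before heating. There is such a penalty: parvovirus from partly dissolved coacervates of 400-residue chains, given with alum, raises less IgG than free virus while still unheated and infectious.

Let B be the geometric mean titer for unheated free virus, obtained from serum dilutions on beads bearing native antigen. Write the titer for free virus in release solution as B × S, and that for unheated coacervate material as B × S × C. Assume, for this derivation, that heating adds a factor H without altering the others. Then:

heated / unheated = (B × S × C × H) / (B × S × C) = H.

Both S and C vanish, so a weak formulation can score perfectly. Comparing unheated coacervate material with free virus in buffer recovers S × C. Only the release-solution group separates the two, although C does not identify a mechanism.

Therefore run the three unheated groups first, with matched antigen and alum and a polypeptide-only control. Estimate S and C with confidence intervals before changing polymers, and rank formulations by the IgG titer they actually reach.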